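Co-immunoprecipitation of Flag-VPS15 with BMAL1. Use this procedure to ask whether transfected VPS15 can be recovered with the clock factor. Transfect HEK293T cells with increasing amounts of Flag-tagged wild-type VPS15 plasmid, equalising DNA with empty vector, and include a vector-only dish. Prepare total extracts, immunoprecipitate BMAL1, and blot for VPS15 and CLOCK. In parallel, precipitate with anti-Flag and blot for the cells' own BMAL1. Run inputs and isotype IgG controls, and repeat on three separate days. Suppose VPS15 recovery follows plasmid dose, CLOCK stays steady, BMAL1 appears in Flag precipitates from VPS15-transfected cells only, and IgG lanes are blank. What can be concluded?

Let's start with what separates our lanes besides VPS15. Total DNA is equalised, but the dishes still make different amounts of foreign protein, and an abundant protein can stick to beads in proportion to its dose. Dose dependence alone therefore proves little. For sticking to explain our result, though, the IgG precipitates from those same extracts would need to show comparable VPS15, and they are blank.

IgG isn't a perfect match, since it cannot reveal something our particular antibody cross-reacts with. Could anti-BMAL1 be catching VPS15 directly? We would then need a second artefact to explain the reverse experiment, where the vector-only dish shows that anti-Flag doesn't recover BMAL1 by itself. That coincidence is unlikely. Steady CLOCK also argues that we aren't simply pulling down more clock complex at higher doses.

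We should also ask whether tagging and overexpression drive an association that native VPS15 would rarely make. Excess protein can populate a weak interaction, and total extracts mix compartments. That could matter considerably for a claim about natural levels in intact cells, but our question is whether transfected VPS15 can be recovered with BMAL1, so it leaves the answer unchanged.

We can conclude that Flag-VPS15 specifically and reproducibly co-immunoprecipitates with endogenous BMAL1 in HEK293T extracts, in both directions, without detectably displacing CLOCK over this dose range. The association may be direct or bridged by other components, and we haven't shown that all three proteins occupy one complex.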